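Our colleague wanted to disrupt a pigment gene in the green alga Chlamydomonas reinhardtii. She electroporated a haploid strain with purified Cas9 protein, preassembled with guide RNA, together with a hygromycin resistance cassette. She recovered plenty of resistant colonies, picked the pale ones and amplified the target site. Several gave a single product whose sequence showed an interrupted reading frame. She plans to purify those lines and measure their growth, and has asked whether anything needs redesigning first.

Her approach is sound, and she can proceed. A redesign becomes relevant when cells must maintain an inducible Cas9 gene and then edit many chromosome copies, as in Synechocystis. Background expression can kill those cells before induction, while an overly weak construct leaves copies unedited. A strong promoter combined with a tight riboswitch addresses both demands.

Here, Cas9 entered as a finished protein. The cells received no gene for it, so there is no promoter to leak and no induced output to raise. The protein is degraded and diluted as they grow, leaving no Cas9 vector to remove. Her haploid strain also has just one copy of the nuclear target to change.

The usual reading of her sequences therefore applies: these are disrupted alleles. She should streak to single colonies, confirm the locus again and compare several independent lines with the parent under matched light. Complementing one line would help exclude effects from cassette insertions elsewhere. Nothing in this attempt calls for changing how she delivers Cas9.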